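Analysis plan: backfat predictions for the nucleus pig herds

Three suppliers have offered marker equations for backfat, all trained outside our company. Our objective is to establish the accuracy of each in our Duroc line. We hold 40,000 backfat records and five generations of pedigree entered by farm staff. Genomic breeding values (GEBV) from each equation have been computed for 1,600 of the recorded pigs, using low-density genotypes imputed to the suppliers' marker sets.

The GEBV rest on imputed markers, while relationships rest on farm entries. Errors in either can bring GEBV heritability far below its theoretical value of one, even to about 0.4. Each equation weights unreliable markers differently, so assuming zero residual variance could misrank the suppliers.

We will first fit each GEBV as mean + animal + residual. Heritability clearly below one will trigger an audit of parentage, sample identity and imputation.

Each GEBV will then enter a bivariate pedigree REML analysis with backfat, including fixed effects for backfat and an unstructured genetic covariance matrix. **Both residual variances and their covariance will be estimated**, since the genotyped pigs have both observations. Starting values will be the univariate variances and small covariances, with at least 5% of GEBV variance assigned to its residual. Matrices need only remain positive definite.

We will report the genetic correlation as accuracy, alongside GEBV heritability and both standard errors.

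Theory suggests that suppressing the GEBV residual lowers accuracy, whereas omitting positive residual covariance raises it. Direct evidence is thin, so a fit with both constraints will serve as a sensitivity check. It will become primary only if the GEBV residual converges to zero.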